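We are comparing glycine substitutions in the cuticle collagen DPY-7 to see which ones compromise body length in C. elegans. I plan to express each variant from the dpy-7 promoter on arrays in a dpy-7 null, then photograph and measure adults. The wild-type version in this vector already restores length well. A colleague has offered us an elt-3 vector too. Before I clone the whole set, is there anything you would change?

A quick verdict that you must switch vectors would apply a signaling problem to a structural protein. The concern with rol-6 and dpy-7 promoters arises in Smad rescue, where they can leave worms short despite being active in hypodermis. There, elt-3 is the better first try, and a negative construct deserves retesting alongside pharyngeal expression. Even that advice rests on mixed reports and should be checked side by side.

You are expressing a collagen from its own promoter, and your wild-type control works, so carry on as planned.

Clone every variant into the same cassette and inject at the same concentration. Keep several lines for each, choosing fluorescent larvae so that adult size does not influence you. Measure synchronized adults once all are laying, and work out 100 × (mean length with array / mean length of siblings without it − 1). Include the wild-type construct in each session to confirm that the vector still performs. Variants that consistently gain less are your candidates for impaired collagen function.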